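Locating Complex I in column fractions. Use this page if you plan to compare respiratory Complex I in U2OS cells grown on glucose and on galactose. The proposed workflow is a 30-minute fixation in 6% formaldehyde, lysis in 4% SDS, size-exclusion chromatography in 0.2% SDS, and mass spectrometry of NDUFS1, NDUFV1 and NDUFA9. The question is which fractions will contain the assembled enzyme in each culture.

Most people would start by collecting near one megadalton, the mass of the whole enzyme. They would miss most of its protein, because Complex I subunits from U2OS cells prepared this way elute largely as monomers. The 28S mitoribosomal proteins appear only as monomers, although many complexes, including mitochondrial MICOS, remain whole. Insufficient crosslinking is the probable cause but has not been confirmed.

1. Plan a native separation of unfixed cells in a mild detergent, and locate the enzyme by the common peak of its subunits. This choice matters most. The detergent is necessary because most transmembrane proteins are missed without it. If you also want the 28S subunit, native extraction and size-exclusion chromatography resolve it well.

2. If your question requires fixation, make a small pilot with 6% formaldehyde for 30 minutes at room temperature. Tubulin should be mostly above dimer size and GAPDH mostly at or below tetramer size. This confirms general fixation only, as both pass while Complex I runs as monomers.

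3. Blot fixed and unfixed SDS lysates from each medium for NDUFS1, with the crosslinks left in place. Movement of your own target to high mass is the evidence you need before using column time.

4. Save lysate before and after the spin and filter. Reverse both samples at 95 °C for 30 minutes and blot them together, because a heavily crosslinked pool could be discarded unnoticed.

5. If NDUFS1 does not move and native work is unsuitable, try a different formaldehyde concentration or an NHS-ester/diazirine reagent first. Whether either restores the complex is unsettled, so repeat steps 3 and 4 for each condition.

6. Never report late peaks from fixed samples as unassembled enzyme, since they do not reveal its state in the cell. Unless a fixed preparation passes both target checks, compare glucose and galactose using the native profiles.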